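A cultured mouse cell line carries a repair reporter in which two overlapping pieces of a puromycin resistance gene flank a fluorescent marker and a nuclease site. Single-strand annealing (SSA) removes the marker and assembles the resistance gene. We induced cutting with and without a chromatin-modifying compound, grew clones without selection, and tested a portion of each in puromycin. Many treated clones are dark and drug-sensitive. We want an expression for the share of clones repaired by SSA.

Most people would first divide the dark, resistant clones, R, by all clones, N. Yet a clone enters R only if it rebuilds the gene, expresses it and grows before scoring. SSA accomplishes just the first of these.

The D dark, sensitive clones may therefore include SSA products. If their fraction is f, the SSA total is R + fD, which gives:

SSA share = (R + fD)/N.

Using R/N assumes that f is zero and can fall short by as much as D/N. Replicates would share that error.

To measure f, sequence the junction in at least 10–20 dark, sensitive clones per condition, taken from unselected wells, with parental and resistant controls. A complete resistance gene lacking the intervening DNA counts as SSA. End joining requires its own junction, and failed amplifications stay unresolved. Give f a binomial interval and correct for uninduced background. To test for delay, follow both cutting and product formation by qPCR.

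Evidence for such hidden products is limited and comes from yeast. If your sequences match the phenotypes, keep R/N.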